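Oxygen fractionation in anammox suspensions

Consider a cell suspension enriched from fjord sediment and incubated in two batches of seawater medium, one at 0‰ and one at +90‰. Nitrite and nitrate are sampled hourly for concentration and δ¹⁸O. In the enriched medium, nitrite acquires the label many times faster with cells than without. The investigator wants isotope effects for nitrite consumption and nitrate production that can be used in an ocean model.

Rapid oxygen exchange can make fitted effects vary with the label, and jointly fitting two extremes hides this bias. Add intermediate waters, near +25 and +55‰, running all four in triplicate with shared biomass. Fit each bottle independently, with exchange in the model, and plot every estimate against water δ¹⁸O. Even the well-constrained nitrate term, E = ⅔εoxidation + ⅓εwater, needs this check. Pool only when no trend appears. If drift survives refitting at common exchange rates, report it as model uncertainty, provisionally adopt the unlabelled values, and test the ocean model across the entire range.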